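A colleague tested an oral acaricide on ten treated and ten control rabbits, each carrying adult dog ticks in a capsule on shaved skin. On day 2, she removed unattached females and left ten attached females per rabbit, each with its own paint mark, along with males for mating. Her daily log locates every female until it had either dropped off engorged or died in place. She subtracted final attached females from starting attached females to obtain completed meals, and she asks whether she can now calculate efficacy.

She can, because her subtraction counts the ticks that finished feeding.

A fall in attachment becomes misleading when the two counts cover an uncertain, changing set of ticks. This happens with larvae on rodents, where microscopy misses many feeders and late or newly visible larvae offset those that leave. With dead larvae also staying attached, a treated host can appear fully protected while releasing fed ticks. Efficacy must then come from replete larvae recovered from each host.

Here, every female was individually marked and followed to a known outcome. None could feed unseen or join the count late, and every departure was an engorged tick. Females that died in place appear in both counts and correctly contribute no completed meals. The analysis can proceed as she intended.

1. For each rabbit, subtract the final number of attached females, including dead ones, from the starting ten.
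2. Average those differences within each group, keeping rabbits with no completed meals in the calculation.
3. Confirm that ticks fed successfully on every control rabbit, so that failure on treated rabbits can reasonably be attributed to the drug.
4. Calculate efficacy as 100 × (C − T) / C, where C and T are the control and treated means.
5. Estimate uncertainty with the rabbit as the unit of replication, since ticks on one animal share its drug exposure.
6. Show the individual values and state how many treated rabbits allowed any completed meal. This lets readers see whether failures were widespread or confined to one animal.

She has no reason to repeat the experiment or adjust the estimate downward. Her methods section should describe the marking and daily checks, and her conclusion should refer to completed feeding by adult females already attached on day 2 under capsule conditions.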